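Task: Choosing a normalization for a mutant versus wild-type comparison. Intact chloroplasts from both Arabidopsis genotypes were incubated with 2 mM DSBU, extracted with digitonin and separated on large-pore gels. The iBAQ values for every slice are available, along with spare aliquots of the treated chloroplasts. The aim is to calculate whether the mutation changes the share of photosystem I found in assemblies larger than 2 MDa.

The DSBU went in before the detergent. That order leaves chloroplasts largely resistant to digitonin, and normalization cannot restore assemblies discarded in the pellet. Switching to dodecyl maltoside gains little in your size range.

Extract the spare aliquots of both genotypes with 1% SDS, relying on the cross-links to keep subunits attached. Repeat the large-pore gels with equal chlorophyll equivalents, no Coomassie and a cathode buffer containing 0.1% SDS. Add a control without cross-linker. Calculate the shares from these new profiles, describing them as recovered material above an apparent 2 MDa.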